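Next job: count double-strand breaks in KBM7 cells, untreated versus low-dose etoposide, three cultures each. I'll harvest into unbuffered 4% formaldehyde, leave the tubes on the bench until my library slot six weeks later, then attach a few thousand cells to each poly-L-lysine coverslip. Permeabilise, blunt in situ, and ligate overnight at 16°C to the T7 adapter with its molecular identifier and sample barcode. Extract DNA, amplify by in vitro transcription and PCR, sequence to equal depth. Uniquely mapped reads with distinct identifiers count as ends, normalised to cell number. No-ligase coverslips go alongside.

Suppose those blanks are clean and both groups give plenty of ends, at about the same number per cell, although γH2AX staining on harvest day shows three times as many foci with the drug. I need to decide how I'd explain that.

Let's put the two measurements on a timeline. The γH2AX stain describes the cells on harvest day, whereas the adapter tags whatever ends exist six weeks later. In between, our DNA sits at room temperature in unbuffered formaldehyde, which turns acidic as formic acid accumulates. Acid removes purines, the abasic sites break, and nearby nicks on opposite strands become double-strand ends that we then blunt and ligate. Prolonged crosslinking also makes the real ends harder to reach and recover.

Would that be enough to hide the drug effect? As a rough illustration, take 5 true breaks per untreated cell and 15 with etoposide. Adding just 200 storage breaks to each gives 205 against 215, so a threefold difference becomes about 5%. That takes only one artificial break per 15 million or so base pairs of a haploid genome, which six weeks in acidic fixative could easily exceed. Our clean blanks offer no reassurance, because artificial ends need ligase just as real ones do.

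We might also wonder whether topoisomerase II, left covalently attached to etoposide breaks, blocks ligation. It can reduce capture, but the foci largely reflect breaks that cells have already begun processing, so we would still expect some increase in well-preserved material. It also wouldn't explain plentiful ends in untreated cells.

Our likeliest explanation is therefore that storage damage has swamped a real etoposide effect, and we shouldn't report equal break numbers. Deeper sequencing won't rescue these samples. We should instead fix for about ten minutes in fresh, buffered, methanol-free formaldehyde, quench, wash and keep the cells in PBS at 4°C, ideally moving the harvest close to the library slot. Including a high-dose etoposide sample will confirm that we can capture drug-induced ends. With brief fixation, we expect the untreated count to fall sharply and the drug difference to have a fair chance of emerging.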